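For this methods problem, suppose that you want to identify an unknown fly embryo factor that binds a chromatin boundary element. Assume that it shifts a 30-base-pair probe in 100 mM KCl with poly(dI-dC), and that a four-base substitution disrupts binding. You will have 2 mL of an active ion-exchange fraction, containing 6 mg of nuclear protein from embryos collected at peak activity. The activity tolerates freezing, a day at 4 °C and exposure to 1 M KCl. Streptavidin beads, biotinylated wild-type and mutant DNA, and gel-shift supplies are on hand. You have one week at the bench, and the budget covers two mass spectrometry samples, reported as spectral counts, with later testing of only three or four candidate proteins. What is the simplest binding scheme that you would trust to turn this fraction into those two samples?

The obvious scheme is to split the fraction, bind it once to wild-type or mutant beads with poly(dI-dC), and compare the eluates. Stability is no obstacle, since your activity survives cold handling and high salt, and the mutant gives you a good specificity control.

The weak point is assuming that one pass makes the factor abundant enough to count. A gel shift can detect a trace protein while ignoring everything else. If the factor were one part in 100,000, each 3 mg half would contain 3 mg/100,000 = 30 ng, while the beads might retain micrograms of general DNA-binding proteins. You could get two convincing lists in which the real factor scores two spectra against none, alongside dozens of chance differences. Without replicates, and with only three or four follow-ups, you need to remove that background physically.

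Harsher washing is an uncertain remedy, because surviving 1 M KCl does not mean staying bound in it. However, that tolerance does let you elute, dilute and bind again, multiplying the enrichment. Free mutant DNA will also draw away proteins that prefer the flanks or DNA ends, which poly(dI-dC) may miss.

I would therefore run two successive rounds on each half, using wild-type beads for one and mutant beads for the other. Bind at 100 mM KCl with poly(dI-dC) and excess nonbiotinylated mutant duplex, at levels that leave your gel shift intact. Wash, elute in a small volume of 1 M KCl, dilute tenfold with salt-free buffer (1,000/10 = 100 mM), and repeat on fresh beads of the same kind with fresh competitors. Submit the second salt eluates, which leaves most streptavidin behind. This fits comfortably within your week.

Before spending the budget, gel-shift a little of each flow-through and eluate, and submit only if activity is well recovered in the wild-type eluate and absent from the mutant one. Later, test the top candidates together as well as singly, since binding might require several subunits.

I expect a short list of proteins strongly favoring wild-type DNA, more likely than not including your factor, with its unknown abundance the main uncertainty.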